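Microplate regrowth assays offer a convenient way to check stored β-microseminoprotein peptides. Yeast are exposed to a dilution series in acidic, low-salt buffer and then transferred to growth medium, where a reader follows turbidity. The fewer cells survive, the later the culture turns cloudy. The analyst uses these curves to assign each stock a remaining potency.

Potency is customarily read against buffer wells, but this confuses reversible inhibition with permanent loss. Stored peptide may fail to kill, probably because it has bound traces of calcium, and EDTA can restore its activity. Before rejecting a stock, prepare a second series premixed with equimolar EDTA and a third containing only the corresponding EDTA concentrations, since the chelator can itself delay growth. Convert delays to survivors with an inoculum standard curve. At each dose, recoverable percent killing is 100 × (1 − premix survivors / EDTA-only survivors). Compare this with fresh peptide, because full recovery is not assured.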